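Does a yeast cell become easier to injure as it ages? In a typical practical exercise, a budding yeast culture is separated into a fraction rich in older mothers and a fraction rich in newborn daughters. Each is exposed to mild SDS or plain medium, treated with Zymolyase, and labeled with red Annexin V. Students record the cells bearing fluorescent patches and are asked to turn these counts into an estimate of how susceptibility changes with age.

The fractions differ in their number of bud scars, and scars can expose phosphatidylserine without injury. Raw counts will therefore make mothers look fragile. Subtracting controls can make them look resistant, because a cell that already stains cannot become positive again.

Counterstain with Calcofluor white and image both channels from the top of each cell to the bottom. Disregard Annexin V patches on ring-shaped chitin, but retain those on chitin spots, since wounds also gain chitin. Record lysed and uniformly labeled cells separately. For each sample, find P = 100 × (cells with a patch outside scars) / (all cells scored). Compare P(SDS) − P(control) between age fractions. This measures lipid exposure at staining, rather than lifetime injury. Scar labeling rests on little evidence, so confirm it in the untreated mothers.

Dye exclusion offers no shortcut, as most wounds seem to close too quickly when calcium is available. Test undigested cells in DAPI for 15 minutes, with and without SDS, each with and without 20 mM EGTA. High uptake requiring both supports transient wounding, though EGTA may add sensitivity.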